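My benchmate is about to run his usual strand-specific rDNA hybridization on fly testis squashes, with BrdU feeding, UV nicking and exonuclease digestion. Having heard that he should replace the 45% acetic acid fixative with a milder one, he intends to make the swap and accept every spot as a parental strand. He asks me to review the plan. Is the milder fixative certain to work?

It is not guaranteed, but he should switch. In these squashes, 45% acetic acid/2.2% formaldehyde produces signal without BrdU, so a spot alone is no proof that the labeled strand is gone. The support for this is experience at the bench, without side-by-side measurements. The milder recipe does give scorable sister-specific signals, though it is not a proven optimum. What his plan lacks is a slide showing that his spots depend on BrdU. He should fix in 13% acetic acid/4% formaldehyde for 4–5 minutes and include BrdU-free testes in the run.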